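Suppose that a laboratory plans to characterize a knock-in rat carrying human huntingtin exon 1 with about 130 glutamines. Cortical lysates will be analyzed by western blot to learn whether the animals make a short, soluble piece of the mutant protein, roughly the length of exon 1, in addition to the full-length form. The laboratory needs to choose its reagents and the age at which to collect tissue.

A long repeat invites the use of the anti-polyglutamine antibody 1C2. On brain blots from truncated 140Q knock-in mice, however, 1C2 misses the exon 1-sized fragment, while mEM48 detects both the soluble fragment and aggregates. Results differ between laboratories, and the advantage is unproven in rats, so take the mouse procedure as a starting point and check it.

Confirm that the allele retains the mEM48 epitope, just after the human proline-rich region. Collect young animals, initially at two to four months, because the soluble band fades with age in mouse striatum. Sonicate the tissue in RIPA buffer and run whole lysate on a 4-12% Tris-glycine gel. Transfer it, stacking region included, to nitrocellulose, since PVDF can lose the fragment while retaining longer forms.

Load duplicate sets of knock-in lysate, wild-type lysate and a diluted exon 1 control of matching repeat length. Probe one with mEM48 at 1:50 and the other with 1C2. Apparent mass depends on the gel, so score the fragment as present when a band aligns with the control and is missing from wild-type rat.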